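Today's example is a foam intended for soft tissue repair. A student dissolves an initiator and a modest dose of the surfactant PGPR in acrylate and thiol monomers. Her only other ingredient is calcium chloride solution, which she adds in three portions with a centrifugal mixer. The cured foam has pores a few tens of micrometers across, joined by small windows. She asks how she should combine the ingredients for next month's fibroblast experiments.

She should dissolve the surfactant in the monomers at the beginning and use the same mixer, exactly as she does now.

You might hesitate, because there are similar foams for which that advice is poor. When hydrophobized particles share the work with a little surfactant, putting the two together early can stop a stable emulsion from forming, probably because the particles wet differently. Waiting until all the water is in can leave the pores shut. For those foams, you would dilute the surfactant in monomer, add it ahead of the last water portion, and emulsify by shaking. Laboratories have had uneven success with that, so you would compare timings yourself.

Now look at her ingredients. Is there a solid particle anywhere? The calcium chloride is dissolved, and so is the initiator. Nothing can form a shell around the droplets. PGPR is her only emulsifier, and the very first droplets need it, so holding it back would let them merge. She can go ahead, checking pore windows and cell viability as she normally would.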